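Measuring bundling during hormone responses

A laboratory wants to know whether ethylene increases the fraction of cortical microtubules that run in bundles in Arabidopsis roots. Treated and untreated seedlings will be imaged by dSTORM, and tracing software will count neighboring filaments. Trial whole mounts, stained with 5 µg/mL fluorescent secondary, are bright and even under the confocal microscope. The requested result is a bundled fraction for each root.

The detail that stands out is the 5 µg/mL secondary, roughly a hundred times what may suit these specimens. Cell walls restrict TIRF, so illumination reaches out-of-focus dye, and heavily labeled bundles produce overlapping blinks. Fitting then fails worst in the very structures being counted. Confocal brightness cannot rule this out, so establish the labeling first.

1. Fix the roots, lightly digest their walls, and quench autofluorescence for 20 minutes in 1 mg/mL sodium borohydride. Keep them whole, because freeze shattering can break microtubules.

2. Apply primary at about 1 µg/mL throughout.

3. Titrate the secondary, which matters most. Begin with Alexa Fluor 647 F(ab')2 at 0.04 µg/mL, alongside 0.02, 0.1 and 0.4 µg/mL. Allow three hours at 37°C, then wash and postfix.

4. Set the illumination just below the critical angle. Acquire 20,000-30,000 frames near 20 Hz, with blinks spanning two to three frames, and correct drift using beads.

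5. Compute precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s denotes the standard deviation of the point spread function, a the pixel size, N the photons per event, and b the background noise in photons per pixel. Omitting the second term flatters hazy samples.

6. Select the lowest σ compatible with continuous filaments, likely around 0.04-0.1 µg/mL. Dilute further if haze or overlap persists. Well-separated blinks along broken filaments suggest too little label or structural damage.

7. Superimpose about 30 isolated, point-like clusters. Their full width at half maximum should approximate 2.35σ and can reach about 40 nm. Look for single microtubules 50-60 nm wide and separable neighbors about 70 nm apart.

Only then trace both groups, stained identically, and divide bundled filament length by total length. More tightly packed neighbors may still merge.

These concentrations rest on limited evidence, and laboratories report differing outcomes. Confirm them on your own roots, and repeat the titration whenever the conjugate, target or tissue changes.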